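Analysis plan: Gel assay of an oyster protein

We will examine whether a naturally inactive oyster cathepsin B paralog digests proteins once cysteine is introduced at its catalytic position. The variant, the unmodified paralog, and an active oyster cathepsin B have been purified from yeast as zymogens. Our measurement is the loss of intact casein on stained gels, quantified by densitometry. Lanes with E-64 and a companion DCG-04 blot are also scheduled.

The primary comparison will be between the variant and its identically prepared parent. We will not require E-64 to protect the casein or DCG-04 to label the variant. The paralog retains other substitutions that may impair binding, so those requirements could reject a real enzyme.

Because a revived paralog may destroy itself quickly, casein reactions will be ready before activation begins. We will treat zymogens with immobilized pepsin at pH 4 and room temperature, sampling closely during the first minutes. Each sample will receive 10 µM pepstatin A, be cleared of beads, and enter the digest immediately.

The fraction digested will equal one minus the ratio of intact casein in the sample to that in an equally incubated casein-only control. We will declare rescue if digestion reproducibly increases with processing and variant concentration while parent and pepsin-only lanes remain at background. A separate gel must show surviving, processed parent. Comparable digestion by the parent will suggest contamination.

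Little is known about how often restored paralogs resist E-64, so we will titrate it and report sensitivity separately.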